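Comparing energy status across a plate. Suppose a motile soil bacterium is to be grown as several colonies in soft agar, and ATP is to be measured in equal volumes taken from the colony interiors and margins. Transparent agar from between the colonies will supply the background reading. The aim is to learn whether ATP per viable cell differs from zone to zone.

The comparison depends on a background sample that contains no cells, and transparency cannot guarantee this. On four-colony swim plates of Bradyrhizobium diazoefficiens USDA 110, the clear centre contains about 10⁸ CFU/ml, and clear agar 4 mm outside the colonies about 10⁷. A similar population is worth expecting and checking for in other swimmers. Where one is present, subtracting its reading removes real cellular ATP and distorts the ratios between zones.

Take the background from an uninoculated plate, and count every zone, including the clear ones. Add 100 µl of agar to 900 µl of sterile water, vortex for 30 seconds, shake for 10 minutes and vortex for 30 seconds more. Plate triplicate 20 µl drops, initially at total dilutions of 10⁻² to 10⁻⁶, or to 10⁻⁸ for turbid agar. Then calculate:

CFU/ml = colonies per drop ÷ (0.02 ml × total dilution)

Count the uninoculated agar too, and measure recovery with a spiked sample. For each zone with counts clearly above the blank, report background-corrected ATP per millilitre divided by that zone's own CFU/ml.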